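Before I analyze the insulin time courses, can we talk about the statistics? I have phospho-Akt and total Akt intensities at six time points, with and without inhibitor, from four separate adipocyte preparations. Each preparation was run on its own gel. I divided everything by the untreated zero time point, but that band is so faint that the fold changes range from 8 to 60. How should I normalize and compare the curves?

Stop dividing by the zero time point. That band is close to background, so its error spreads through the whole curve and probably explains most of the 8 to 60 range.

1. Subtract local background, check that no bands are saturated, and divide phospho-Akt by total Akt in each lane.

2. For plotting, divide each ratio by the mean of all twelve ratios on its gel. Keep both treatments on that shared scale, or you will erase the inhibitor effect. Show the individual preparations along with their mean.

3. For the main comparison, calculate the area under each curve using the actual times, and run a paired t test on the log areas. Your n is four, and gel scaling cancels within each pair. Report the inhibitor to control ratio with its 95% confidence interval.

4. If timing matters, run a two-way repeated-measures ANOVA on the log phospho to total ratios, matching both time and treatment by preparation. The interaction tests whether the curve shape changes. Leave out time zero if it is indistinguishable from background, and use Holm correction for a few planned comparisons.

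Avoid a Wilcoxon test, which cannot reach a two-sided p below 0.125 with four pairs. On future gels, include a pooled insulin-stimulated lysate as a common reference.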